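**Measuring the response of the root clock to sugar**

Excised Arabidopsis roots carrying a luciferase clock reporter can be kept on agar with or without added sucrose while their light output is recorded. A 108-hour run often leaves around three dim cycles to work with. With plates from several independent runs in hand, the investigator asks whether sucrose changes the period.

A root's glow is the sum of many cellular rhythms. As cells drift apart and the tissue ages, successive waves can flatten and become lopsided. A rising edge may then arrive early while the falling edge arrives late, suggesting both a faster and a slower clock. Replication cannot remove this bias when the roots share it.

The remedy is to let several estimators answer independently. Clear spikes, omit the first 12 hours, subtract a centered 24-hour running mean, and smooth across three hours. Between hours 24 and 96, fit A·exp(−kt)·cos(2πt/τ + φ), where τ is the period. Next, measure the average recurrence time of peaks, troughs, rising mean-crossings, and falling mean-crossings. Another sinusoidal fit is a poor substitute, because it assumes much the same shape.

For each estimator, permute sucrose labels 10,000 times within runs and apply a Bonferroni correction. Tabulate all five differences. A shared sign justifies stating a direction and range, whereas significant effects of opposite sign establish no consistent change.

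How widely such conflicts occur is unknown. Repeating the experiment with a different clock reporter tests the conclusion.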